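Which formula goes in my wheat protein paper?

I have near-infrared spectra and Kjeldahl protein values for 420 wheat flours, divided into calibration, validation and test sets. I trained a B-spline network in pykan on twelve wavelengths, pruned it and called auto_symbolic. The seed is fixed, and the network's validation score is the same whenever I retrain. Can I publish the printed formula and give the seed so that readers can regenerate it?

Best answer: The seed may regenerate only the network. Conversion picks a function for every edge and fits its constants, which seems to magnify rounding differences. Identical runs can print near-identical formulas or worthless ones.

Run about ten seeds. Repeat at least three about six times each, in the same process and in fresh ones. Include your worst seed and the one you intend to publish, since stability at one says little about another. Each time, forward all calibration flours just before converting, refit the constants together for about 200 steps without the sparsity penalty, and save the formula immediately. If the network repeats, any remaining scatter comes from conversion.

On validation flours, compare formula predictions e with network predictions n:

fidelity = 1 − Σ(e − n)²/Σ(n − mean(n))².

Count values under roughly 0.5 as failures. That cutoff has little evidence behind it, so check protein accuracy too. Choose before testing, then publish the coefficients, seed and test score, with medians, ranges and failure counts separately within and between seeds.

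Alternatively, train with Chebyshev edges, which need no conversion.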